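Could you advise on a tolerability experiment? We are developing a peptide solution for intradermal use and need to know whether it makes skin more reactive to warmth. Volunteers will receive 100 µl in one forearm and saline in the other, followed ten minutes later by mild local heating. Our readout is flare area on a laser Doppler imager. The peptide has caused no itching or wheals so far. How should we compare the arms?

Most people would subtract the two heated flares and call any excess sensitisation. However, the peptide could dilate vessels by itself without itch or wheal. Even 100 µl of saline gives about 3 cm² of flare, and including 1 mg furosemide roughly doubles it. Reports from different groups are mixed, and those figures cannot predict your peptide, so measure its own flare first.

Inject peptide and equal-volume saline into opposite arms without heating, ideally at two doses. Image about 25 cm² beforehand and every minute for ten minutes. Flare is the contiguous area around the injection exceeding that site's baseline mean plus two standard deviations. See whether the paired excess rises with dose, and use the spread of pilot differences to choose your sample size.

Then run all four conditions at matched delays and calculate (peptide with heat − saline with heat) − (peptide alone − saline alone). If the two excesses are similar, you have not shown sensitisation. Treat any remainder cautiously, since overlapping flares need not add linearly. A pH-matched vehicle would help identify formulation effects.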